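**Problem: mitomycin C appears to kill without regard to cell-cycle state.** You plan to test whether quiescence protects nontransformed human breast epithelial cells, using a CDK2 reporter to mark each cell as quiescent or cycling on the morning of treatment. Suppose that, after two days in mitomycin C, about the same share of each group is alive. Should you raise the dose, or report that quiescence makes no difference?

DNA damage changes which cells are quiescent. In cultured human epithelial cells, stress rapidly switches cycling cells to a CDK2-low state, with the share ranging from roughly one in five to a majority. Your morning labels therefore do not describe the cells during exposure. Those that switched may have become protected, pulling the two survival figures together.

**Record the whole exposure.** Seed cells carrying DHB-mVenus and fluorescent H2B so that they remain subconfluent. Collect images at 12-minute intervals for 16–24 hours, replace half the medium with drug at twice the final concentration, and keep going for about 48 hours. Divide cytoplasmic by nuclear reporter intensity to obtain CDK2 activity.

**Regroup the lineages.** Keep those quiescent before treatment as one class. Split the rest into converting and persistently cycling classes. Either of two traces marks conversion: activity dropping under 0.6 with no mitosis, or daughters staying no higher than 0.5 from 3 hours after anaphase.

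**Compare survival.** H2B condensation without division marks a death, and a lineage ends when no member remains. Plot all three Kaplan–Meier curves. Expect the persistently cycling curve to lie lowest.

**Allow for early deaths.** A cell killed before it could switch is counted as persistent, which may make switching look better than it is. Repeat the classification among lineages alive at a set hour, using only deaths after that hour. If converters lose their lead, do not attribute it to conversion.

**Cross-check by genotype.** Cells without p21 lack spontaneous quiescence. They seldom die in vehicle but survive stress substantially worse than wild type. This favors protection by quiescence, although p21's influence on apoptosis is another possible explanation.

Hold the negative report and keep your present dose. Rerun with continuous imaging of wild-type and p21-knockout cells, each in mitomycin C and vehicle.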